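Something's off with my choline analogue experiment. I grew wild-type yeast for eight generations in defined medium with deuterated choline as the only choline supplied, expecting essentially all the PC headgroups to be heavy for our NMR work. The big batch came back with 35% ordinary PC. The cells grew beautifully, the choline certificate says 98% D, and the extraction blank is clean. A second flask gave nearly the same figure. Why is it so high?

Your yeast are almost certainly making their own PC. Wild-type cells methylate PE using Cho2 and Opi3, with ordinary methyl groups from methionine, and this bypasses your labelled choline. Supplying choline reduces that route without shutting it off, so extra generations won't help. Carryover after eight doublings is only about 0.4%.

The cleanest fix is a cho2 opi3 double deletion, which depends on supplied choline for its PC. Grow both the preculture and the main batch with about 1 mM deuterated choline, and check a small culture by mass spectrometry before scaling up.

If you need wild type, use 1 mM labelled choline with about 75 µM inositol, which together repress the methylation genes, and harvest in log phase. This also guards against choline running out, but expect only a partial improvement. For high methyl labelling, add methyl-deuterated methionine at roughly 1 to 2 mM as the only methionine supplied. That suits choline-d9, but won't label the headgroup methylenes, so use the mutant if your NMR relies on those.

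To confirm the source, grow a few millilitres with labelled methionine and ordinary choline, then look for the PC headgroup fragment shifting from m/z 184 towards 193. Your existing batch may still serve for deuterium NMR, where the ordinary PC mainly costs you signal.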